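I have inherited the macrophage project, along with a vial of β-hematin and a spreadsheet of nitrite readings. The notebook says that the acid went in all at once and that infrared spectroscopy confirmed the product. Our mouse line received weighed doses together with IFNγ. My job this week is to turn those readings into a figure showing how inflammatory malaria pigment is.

Readings like these arise from cells meeting particles, and sudden acidification favors aggregated nanocrystals that infrared cannot distinguish. Weight for weight, these can roughly triple IFNγ-induced nitric oxide where parasite-sized synthetic crystals double it. I need electron microscopy showing uniform 0.8–1.0 µm crystals, plus sharp diffraction peaks. Otherwise I will remake the batch with stirring, dropwise acid and unstirred annealing at 70°C.

I cannot simply mark the numbers down, because limited evidence suggests natural pigment can outperform unsized synthetic material. I will compare it directly with validated crystals in our line, matching heme doses.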